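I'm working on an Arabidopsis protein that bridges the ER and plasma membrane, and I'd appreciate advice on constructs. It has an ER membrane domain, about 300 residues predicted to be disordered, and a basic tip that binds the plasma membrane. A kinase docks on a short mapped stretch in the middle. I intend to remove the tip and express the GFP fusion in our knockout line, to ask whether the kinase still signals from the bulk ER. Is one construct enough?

Build more than one. Your deletion frees a long disordered tail, and in yeast Ist2 that can cause mislocalization and apparent aggregation, so failed signaling could simply mean unusable protein. The evidence covers one tether and is mixed between labs, so image yours beside the full-length fusion and an ER marker. Also pilot the docking stretch on a well-behaved ER protein, with a cytosolic spacer, remembering that this approach is unproven. Require clean ER fluorescence and kinase recruitment that a docking mutation abolishes. A substitute plasma membrane anchor tests the tip's role but restores tethering.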